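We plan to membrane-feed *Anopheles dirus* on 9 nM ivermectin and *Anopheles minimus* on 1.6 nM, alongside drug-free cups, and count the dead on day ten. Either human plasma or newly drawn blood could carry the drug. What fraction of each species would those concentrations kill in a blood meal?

Use fresh whole blood for both species. The reason follows from how the deaths add up.

Let c be the fraction dying without drug, and k the fraction of the remainder killed by ivermectin. Observed mortality is M = c + (1 − c)k, so k = (M − c)/(1 − c).

The controls measure only c, which is similar on plasma and blood, as is the feeding rate. But the meal changes k. At these concentrations, plasma lowers it in *An. dirus* and raises it in *An. minimus*. Correcting for control deaths therefore leaves the bias intact.

Now write k(blood) = r × k(plasma). The factor r is above one for *An. dirus* and below one for *An. minimus*, so transferring it between species enlarges the error. Feeding blood removes r from the problem, provided the blood has never been frozen, since few will feed otherwise.

Dilute the DMSO stock to 900 and 160 nM in human AB-positive plasma in amber glass. Add one part to 99 parts fresh blood, feed, and report k for each species.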